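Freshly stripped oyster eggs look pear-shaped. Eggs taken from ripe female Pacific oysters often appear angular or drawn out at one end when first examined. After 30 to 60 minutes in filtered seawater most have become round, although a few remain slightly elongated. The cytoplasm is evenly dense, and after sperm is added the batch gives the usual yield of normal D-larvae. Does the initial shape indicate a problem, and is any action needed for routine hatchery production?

No, this is normal for stripped Pacific oyster eggs, and no corrective action is needed. The eggs are packed tightly in the gonad, where many are attached to the follicle wall by a stalk, so they come out angular or pear-shaped. They round up once free in seawater. Evenly dense cytoplasm and your usual yield of normal D-larvae show that the batch is good, and a few eggs that stay elongated are of no concern.

Keep the 30 to 60 minute soak as a standard step, using filtered seawater at about 23 to 25 °C and your normal rearing salinity. It also gives stripped eggs time to resume maturation, which you may see as the clear nucleus, or germinal vesicle, fading. Passing the eggs through a screen of about 80 to 100 microns removes tissue, and a submerged 20 micron screen retains them for a gentle rinse.

Once most are round, add freshly prepared, motile sperm until you see a few around each egg under the microscope. Avoid a large excess, since polyspermy causes abnormal development. Aim to fertilise within an hour or two of stripping, then look for polar bodies after about 15 to 30 minutes and first cleavage at around an hour.

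Shape is only a useful warning when most eggs remain irregular after an hour, especially if they are also small, pale or very variable in size, which suggests an unripe female. Patchy cytoplasm and eggs that rupture easily suggest that she is overripe or resorbing. In either case, use another female, and review broodstock conditioning if several look the same.

It is worth soaking each female's eggs in a separate beaker and judging them at the end of the soak, before pooling. That lets you drop an occasional poor batch without rejecting good eggs on their first appearance.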